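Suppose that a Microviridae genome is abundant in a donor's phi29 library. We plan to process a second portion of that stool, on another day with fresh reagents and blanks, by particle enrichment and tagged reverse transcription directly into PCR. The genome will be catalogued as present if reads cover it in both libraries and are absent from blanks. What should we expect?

Cross-contamination is the natural worry, but separate processing and blanks address it. The subtler issue is that both methods rely on random priming, and methods with one preference can repeat one distortion. The second, known as SISPA, can return as many Microviridae as phi29 without a second-strand step, probably because single strands are readily primed. Laboratories' findings are mixed, so anyone claiming abundance should check unamplified extract.

For that preference to mislead, however, the conclusion must depend on proportions. This catalogue records only presence. Preferential copying can exaggerate a genome's share, but cannot supply a genome that was never there. Expect to find it again, run the protocol unchanged, and list it if it meets the stated criteria.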